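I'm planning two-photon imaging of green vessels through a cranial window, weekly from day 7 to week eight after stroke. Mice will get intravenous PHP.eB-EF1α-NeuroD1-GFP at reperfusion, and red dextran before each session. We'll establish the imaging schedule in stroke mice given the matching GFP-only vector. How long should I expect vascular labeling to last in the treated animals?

Your schedule borrows its time course from a construct with different contents. What a vector carries can affect both where and when its label is visible, so persistence may not transfer.

GFP alone marks infarct vessels for about two months, which would make your schedule look ideal. With NeuroD1, expect endothelium to be roughly a tenth of labeled cells on day 3 and about 1% by day 7. The data are sparse and the cause unresolved, but most vascular signal will probably be gone before your first session.

Build the schedule on NeuroD1-GFP in stroke mice, since an identical capsid and promoter won't make the reporter predictive. Use your real dose and injection time, and stain GFP, CD31, NeuN and NeuroD1 on days 3 and 7 and at week eight. Bring imaging forward if the early decline is confirmed, and check sorted CD31-positive cells for NeuroD1 RNA before calling dark vessels negative.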